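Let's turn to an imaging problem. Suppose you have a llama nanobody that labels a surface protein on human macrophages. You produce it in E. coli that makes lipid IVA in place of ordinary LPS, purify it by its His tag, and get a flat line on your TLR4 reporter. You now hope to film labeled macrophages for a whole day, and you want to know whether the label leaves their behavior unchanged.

Put that nanobody through polymyxin B resin, and then check it on monocytic reporters rich in CD14. I know that sounds odd, since we think of polymyxin as a way to catch endotoxin. But your flat line speaks for one receptor, and macrophages have many. Protein from these strains can still carry potent stimulants, and the resin can take away much of their activity. The likely explanation, still unproven, is that lipoproteins associate with lipid IVA and ride with it onto the beads.

At the bench, you dialyze into phosphate buffer at pH 7.4 containing 150 millimolar sodium chloride. Set the nanobody to one milligram per milliliter and put some aside. For every milligram, wash 200 microliters of resin twice in endotoxin-free PBS. Tumble the two together for eight hours at room temperature. Take out the beads, sterile-filter, measure the concentration again and freeze aliquots. Experience with this recipe is narrow, so see whether a small portion survives it before you commit the rest.

Now, why am I fussy about the cells? Because an ordinary THP-1 reporter can light up beautifully with synthetic lipopeptide and hardly react to your dirty sample. CD14 probably supplies the missing amplification. So choose THP-1 NF-κB reporters with added TLR4, MD2 and CD14.

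Plate fifty thousand in 100 microliters and titrate the treated and reserved nanobody across your imaging dose. Match the protein concentrations, or simply losing nanobody will look like success. Run buffer, ultrapure LPS and a synthetic lipopeptide too, and read fluorescence in live cells after twenty-four hours.

You want your imaging dose to look like buffer. If it doesn't, use fresh resin or make the nanobody in mammalian cells. And if the macrophages still react, test a mammalian-made version before blaming the label, because some contaminants may remain.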